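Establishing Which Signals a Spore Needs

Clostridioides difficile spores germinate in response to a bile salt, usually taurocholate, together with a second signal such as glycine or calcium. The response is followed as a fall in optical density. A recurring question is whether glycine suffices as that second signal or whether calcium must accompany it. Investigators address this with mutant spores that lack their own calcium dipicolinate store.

Most people would first remove every trace of calcium. However, germination appears to need low-micromolar calcium, probably as a cofactor, so depletion makes the millimolar signal look essential.

Instead, use untreated buffer with 0.2% taurocholate and 50 mM glycine, with and without millimolar CaCl2. Germination without added calcium shows that the signal is dispensable. Separately, titrate EGTA from 0 to 50 µM. At the lowest dose that largely blocks germination, compare no addition, EGTA, equimolar CaCl2, and both. Even partial rescue supports a trace requirement, provided that calcium alone does not stimulate.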